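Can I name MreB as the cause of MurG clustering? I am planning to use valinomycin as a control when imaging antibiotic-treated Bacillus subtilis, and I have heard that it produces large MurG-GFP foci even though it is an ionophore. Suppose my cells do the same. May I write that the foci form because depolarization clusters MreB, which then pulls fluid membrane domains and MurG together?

No, that goes too far. Valinomycin does produce large MurG foci beside surviving small ones, and it clusters fluid domains. Depolarization most likely drives that clustering, with MurG carried along. MreB's part is just a candidate explanation, since valinomycin also rigidifies the membrane immediately and changed lipid packing might gather the domains without MreB or depolarization.

Vancomycin and nisin give large foci too, so judge wall synthesis from unclustered, membrane-bound GFP-MreB in frames 30 seconds apart, where valinomycin leaves movement intact. Write that MurG "probably follows clustered fluid domains", and offer MreB as one possibility.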